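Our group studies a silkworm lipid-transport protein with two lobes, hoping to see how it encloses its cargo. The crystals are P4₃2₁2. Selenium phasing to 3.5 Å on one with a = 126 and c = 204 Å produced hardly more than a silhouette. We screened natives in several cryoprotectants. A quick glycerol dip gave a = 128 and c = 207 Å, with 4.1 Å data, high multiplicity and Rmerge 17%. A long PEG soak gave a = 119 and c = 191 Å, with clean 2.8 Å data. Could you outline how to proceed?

Data like yours arise when a soak draws water out of the lattice. Tighter packing improves diffraction, but it can also push the lobes into a new arrangement. Your PEG crystal is about 6% smaller along every axis, so averaging it directly with the selenium map risks mixing two conformations, which operator refinement cannot repair.

Make the glycerol crystal your first averaging partner. Its 1.5% difference can be enough, and its lobes have probably stayed put. Judge it by I/σ and by Rpim, approximately Rmerge/√(multiplicity − 1).

After density modification, sketch in helices and enclose them in a mask. Average between the two crystals in DMMULTI, providing native amplitudes and sigmas and refining from near identity. You should be looking for longer connected stretches and fresh secondary structure.

Next, excise the density for each lobe and position the two independently in the PEG data by molecular replacement. Check that they meet sensibly, compute combined phases, and build if both are clear.

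This is thinly documented practice with no firm percentage cutoff, so verify the outcome with Rfree.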